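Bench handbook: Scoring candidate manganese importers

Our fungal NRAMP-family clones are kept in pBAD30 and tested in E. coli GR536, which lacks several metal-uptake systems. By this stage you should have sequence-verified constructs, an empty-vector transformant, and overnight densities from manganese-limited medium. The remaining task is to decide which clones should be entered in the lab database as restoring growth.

The customary test is to beat empty vector, but intact pBAD30 promotes lysis by this host's ϕ80 prophage. Filling the cloning site reduces that damage and can mimic rescue.

1. Include plasmid-free and inactive-insert cultures, because they expose harm from the vector.
2. Record OD600 at six-minute intervals. Check linear plots below 0.25, since lysed cultures can recover overnight.
3. Titre early supernatants on sensitive cells, because turbidity alone cannot identify phage.
4. Confirm that the inactive-insert culture grows like the plasmid-free host. Enter only clones exceeding both specifically under manganese limitation, since other gains may be unrelated to manganese.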